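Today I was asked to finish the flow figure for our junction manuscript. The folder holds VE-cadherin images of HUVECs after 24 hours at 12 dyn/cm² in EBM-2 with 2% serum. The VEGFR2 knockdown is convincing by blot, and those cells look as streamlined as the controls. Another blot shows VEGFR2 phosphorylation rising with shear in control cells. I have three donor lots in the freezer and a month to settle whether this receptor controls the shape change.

It is tempting to write that VEGFR2 is dispensable, but normal alignment is what I should expect in this medium. In M199, losing VEGFR2 impairs alignment and elongation, even without growth supplements. The phosphorylation blot cannot decide the matter, since shear activates the receptor even where cells can align without it. Above all, I need both basal media side by side.

1. I will prepare control, VEGFR2 and Tie-2 knockdown cells from each donor, plate them on fibronectin at 100,000 cells/cm², and allow 48 hours in EGM-2.
2. Four hours before flow, I will move them into M199 or EBM-2, each with 2% serum and antibiotics. Both sets then get 15 dyn/cm² for 24 hours.
3. I expect Tie-2 loss to suppress both responses in either base, making it my positive control. I will inspect those channels for slight detachment in low-serum M199.
4. If I want a richer medium that also reveals VEGFR2 dependence, I can use M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin at 12 dyn/cm². That stays outside the matched comparison.
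5. I will fit ellipses to over 500 VE-cadherin outlines across five or more fields per channel. Each channel yields an elongation value (major axis divided by minor axis), a parallel fraction and a perpendicular fraction.
6. I will test the interaction of medium with knockdown and use the pilot's effect sizes to plan further replicates.
7. If shear sensitivity might have shifted, I will try 5, 15 and 30 dyn/cm², where controls in EBM-2 tend toward weak, parallel and perpendicular alignment, respectively. Excess signaling can also worsen parallel alignment.

The medium effect rests on limited evidence and has no known mechanism, so I cannot assume that adding VEGF to EBM-2 would substitute for M199. My figure will name the medium beside each conclusion.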